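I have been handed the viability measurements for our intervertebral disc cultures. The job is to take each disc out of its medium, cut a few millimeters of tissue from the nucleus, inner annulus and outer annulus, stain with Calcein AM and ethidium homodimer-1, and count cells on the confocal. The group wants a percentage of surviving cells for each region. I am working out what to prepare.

The outer annulus cells will still be buried in dense matrix when the dyes go on. Even in small pieces, calcein can miss them, probably through poor penetration, while ethidium labels the dead ones. Tissue that is about nine-tenths alive could read just a few percent. Since the nucleus suffers less, I would see a convincing regional difference.

Above all, I need a freshly dissected control for every region, each reading above roughly 85%. Killed tissue should read near zero, but it looks red whether or not calcein gets in.

I will give 3–5 mm pieces an hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. Then they get an hour in 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, at 37°C in darkness. After two washes I will image immediately, with settings fixed on both controls, and calculate 100 × green/(green + red).

Evidence that digestion leaves dead cells in place is limited, so I will also compare red counts in digested and undigested killed pieces.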